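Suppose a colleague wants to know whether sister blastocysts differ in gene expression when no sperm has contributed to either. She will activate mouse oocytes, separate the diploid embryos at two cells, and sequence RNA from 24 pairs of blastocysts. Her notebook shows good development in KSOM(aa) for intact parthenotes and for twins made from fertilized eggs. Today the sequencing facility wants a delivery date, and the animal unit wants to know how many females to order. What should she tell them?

She should start with a commercial single-step human IVF medium, such as SAGE 1-Step, and test it on split parthenotes before committing to either request. Her notebook makes it look as though activation and splitting are both covered. But embryos that have undergone both can largely fail in the very KSOM(aa) that supports each alone. And since she needs both sisters, one arrested half costs her the whole pair.

So she divides shared activation batches between SAGE 1-Step and, say, Global, with about 25 pairs in each. At 72 hours she counts the pairs with two blastocysts and takes a lower confidence bound on that fraction. She multiplies this by the fractions that become diploid 2-cell embryos, survive splitting as pairs, and get through library preparation as pairs. Dividing 24 by that product gives the oocytes needed. Her usual oocytes per female then give the order, and her weekly capacity gives the date.

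Remember that the cause is unknown and the evidence comes from a single laboratory. Her pilot tells her what holds in her incubator.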